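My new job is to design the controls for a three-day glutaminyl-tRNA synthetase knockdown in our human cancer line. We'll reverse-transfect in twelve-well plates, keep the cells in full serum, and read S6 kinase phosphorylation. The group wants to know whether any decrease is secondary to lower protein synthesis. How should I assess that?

I need a speed, and a lysate offers whatever has escaped destruction so far. That can mislead: brain immune cells can stain brightly for ingested tau, probably through slow digestion rather than eager uptake. Likewise, short-lived REDD1 might persist despite poor synthesis, and I'd rule out translation too soon.

Whatever the real reason, which is unknown, REDD1 and phospho-eIF2α can both look fine with synthesis down about 70%. I'll therefore label with [³⁵S]methionine/cysteine for two hours on day three, subtract a cycloheximide-blocked background, and compare counts per cell with non-targeting siRNA. If there's a deficit, I'll mimic its depth for all three days with cycloheximide, cross-check with lactimidomycin, and see whether the kinase's fractional phosphorylation falls too.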